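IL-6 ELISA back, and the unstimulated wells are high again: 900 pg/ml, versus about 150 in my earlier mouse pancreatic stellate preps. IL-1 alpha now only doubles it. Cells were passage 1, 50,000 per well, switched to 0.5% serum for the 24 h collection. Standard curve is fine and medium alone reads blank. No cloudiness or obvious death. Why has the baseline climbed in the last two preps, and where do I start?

My first suspect is endotoxin in a new reagent lot, especially serum, BSA or collagenase. It leaves medium clear and induces IL-6, shrinking the IL-1 response. Next come macrophage carryover, then more activated cells from longer culture or overgrowth.

Start by checking what changed two preps ago, and test for mycoplasma, which is also invisible. Then split one prep between current and fresh reagents, with and without the TLR4 inhibitor TAK-242 (1 µM), including an LPS control. A drop with the inhibitor points to endotoxin, so LAL-test and replace the suspect reagents.

Stain a spare well for CD45 and F4/80, and deplete with CD45 beads if positive. If both checks are negative, match your earlier culture timing, rest cells for 48 hours after passage, and normalise IL-6 to final cell counts.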